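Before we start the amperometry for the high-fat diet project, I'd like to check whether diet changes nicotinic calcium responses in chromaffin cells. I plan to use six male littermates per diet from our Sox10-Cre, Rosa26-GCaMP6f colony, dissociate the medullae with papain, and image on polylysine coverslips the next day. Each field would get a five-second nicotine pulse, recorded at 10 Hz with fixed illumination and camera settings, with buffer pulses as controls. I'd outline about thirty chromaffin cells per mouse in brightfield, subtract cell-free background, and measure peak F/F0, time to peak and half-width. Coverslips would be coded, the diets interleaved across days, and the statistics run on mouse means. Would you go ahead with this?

Sox10-Cre labels the neural crest lineage, so the indicator should be present in chromaffin cells and also in the medulla's supporting glia. That could dilute your signal if you were averaging whole fields, but you are outlining individual cells, and rounded chromaffin cells are usually distinguishable from spreading glia and lipid-filled cortical cells. Choosing them in brightfield also avoids selecting for bright or strongly responding cells, which could hide a diet effect.

Diet might alter GCaMP expression, although F/F0 with background subtraction largely cancels that. A shift in resting calcium would still affect the ratio, and very large responses could approach saturation, so a change in peak would describe the response relative to baseline rather than absolute calcium entry. That is adequate for your question. Responses to a five-second pulse should last seconds, which GCaMP6f at 10 Hz resolves comfortably, and the buffer pulses will expose flow artefacts and appreciable bleaching.

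Papain could affect surface receptors, but overnight recovery and identical handling make a spurious diet difference unlikely. The more plausible risk is that an effect depending on circulating hormones or splanchnic input fades in culture. I can't predict how much would persist, but if the amperometry uses the same preparation, the surviving effect is the one you need to know about. Coding, interleaving and analysis of mouse means already deal with observer bias, day effects and the non-independence of cells. Six mice per diet could miss a modest change, so a null result would not rule out altered secretion.

Yes, I would go ahead as planned. The design suits the question, and none of these concerns justifies extra animals or controls.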